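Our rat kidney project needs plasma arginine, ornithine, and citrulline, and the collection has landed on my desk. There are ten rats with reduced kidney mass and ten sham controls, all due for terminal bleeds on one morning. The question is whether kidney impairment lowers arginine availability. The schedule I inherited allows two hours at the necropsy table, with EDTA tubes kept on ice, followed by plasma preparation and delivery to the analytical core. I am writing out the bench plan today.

The part I most need to change is the wait before spinning. In mouse blood, about two hours on ice can leave plasma arginine below 20 µM and ornithine above 150 µM, probably through arginase activity. Cold, EDTA, and a tidy draw do not guarantee protection. The evidence is preliminary and does not establish that rats lose arginine as quickly, but such a loss could swamp my kidney effect.

1. I will put a centrifuge beside the necropsy table and have a colleague handle the tubes, or stagger the rats if I am alone.
2. We will draw into EDTA and spin every tube immediately. This matters most.
3. We will remove the plasma, quick-freeze it, and store it at −80°C, logging each interval from draw to freezing.
4. I will ask the core to deproteinize promptly on thawing, since plasma also contains arginase.
5. If some waiting is unavoidable, I will first split blood from several rats in each group, separating one portion immediately and the other after the longest planned hold. I will accept that hold only if its effect is small beside the difference we are seeking.

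Before averaging, I will read each animal's results. Very low arginine with high ornithine and a roughly unchanged sum would suggest conversion. I will also calculate arginine/(ornithine + citrulline). In chow-fed mice this is around 0.8, and conversion can drive it below 0.1, but my rat baseline must come from promptly processed shams.

Giving every tube the same delay would not ensure fairness, because liver injury in either group could raise its plasma arginase. Alanine aminotransferase and arginase activity can flag that risk, although normal values cannot certify a sample.

If tubes do get held, I will not report their values as circulating levels without validation against promptly processed samples. Losses are too uneven for a fixed correction, so I would arrange another collection.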